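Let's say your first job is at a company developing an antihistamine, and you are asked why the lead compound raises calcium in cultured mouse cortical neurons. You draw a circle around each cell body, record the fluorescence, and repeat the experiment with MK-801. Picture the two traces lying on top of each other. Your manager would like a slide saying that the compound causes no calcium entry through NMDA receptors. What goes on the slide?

For now, write that the somatic rise is insensitive to MK-801 and that influx is unresolved. Your circles report free calcium in cell bodies. In some neuronal cultures, that signal can ignore MK-801 while substantial NMDA receptor-dependent influx goes on. Whether your cortical cells behave that way is something you have to find out.

So try several concentrations, confirm that your MK-801 blocks 100 µM glutamate, and follow each negative result with ⁴⁵Ca uptake. Pretreat for five minutes with or without 0.5 µM MK-801, then add the tracer with the drug. Ten minutes later, wash in ice-cold calcium-free medium with 2 mM EGTA, dissolve the cells in 0.5 M NaOH, and count.

Now, pay attention to the controls. Subtract vehicle from drug, and subtract MK-801 alone from drug plus MK-801. The blocker can lower resting uptake, and you don't want to mistake that for blocking your drug's effect.

If the second difference is smaller, your slide reports NMDA receptor-dependent influx that imaging missed. If neither assay shows a reduction, write "no detectable NMDA receptor contribution."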